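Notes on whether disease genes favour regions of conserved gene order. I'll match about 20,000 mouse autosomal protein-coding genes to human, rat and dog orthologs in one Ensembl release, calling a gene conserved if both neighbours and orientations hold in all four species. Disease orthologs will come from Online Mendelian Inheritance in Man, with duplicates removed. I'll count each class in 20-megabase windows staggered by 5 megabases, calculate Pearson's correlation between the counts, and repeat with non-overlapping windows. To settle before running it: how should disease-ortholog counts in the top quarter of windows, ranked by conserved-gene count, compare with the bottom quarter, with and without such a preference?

Correlating raw counts works when the sampling units offer roughly equal opportunities to be counted, as equal plots of uniform ground do. Your windows are equal in DNA length, but the opportunity to contain a conserved gene or a disease ortholog depends on the number of genes, and mouse genes are spread very unevenly.

Roughly 2,400 megabases of autosomes gives about 120 non-overlapping windows averaging 165 genes, with several-fold variation between them. As an illustration, suppose that half of all genes are conserved and 12% are disease orthologs, entirely independently. A window with 90 genes would hold about 45 conserved genes and 11 disease orthologs, while one with 270 would hold about 135 and 32. For this effect to be negligible, the density differences would have to be small beside the counting noise, which is only four or five disease genes per window. They are much larger. Clusters such as olfactory receptors, which are gene-rich but poor in both classes, will loosen the relationship without removing it.

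Overlap between windows is a separate concern, because it exaggerates the number of independent observations. Your non-overlapping repeat largely deals with that, but it retains the density effect, so agreement between the two analyses would be falsely reassuring.

You should therefore expect the top quarter to contain substantially more disease orthologs with or without a preference, roughly two to three times as many from density alone, along with a strong positive correlation. A real preference would widen that gap, but the raw counts cannot tell you whether it has. Divide both counts by the genes scored in each window, rank by conserved fraction, and compare disease fractions. These should be similar without a preference and higher in the top quarter with one. Shuffling disease labels among genes at fixed positions will give you a baseline that preserves gene density.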